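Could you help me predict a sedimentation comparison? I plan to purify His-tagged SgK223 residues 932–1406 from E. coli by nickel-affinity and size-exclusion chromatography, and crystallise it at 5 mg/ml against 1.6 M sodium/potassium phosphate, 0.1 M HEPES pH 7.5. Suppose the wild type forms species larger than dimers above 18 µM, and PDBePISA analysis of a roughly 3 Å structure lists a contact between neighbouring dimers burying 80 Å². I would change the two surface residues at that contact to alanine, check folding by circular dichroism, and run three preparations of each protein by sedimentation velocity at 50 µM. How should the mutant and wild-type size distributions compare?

Let's put the contact's size next to the job we want it to do. Association at around 18 µM implies roughly 6–7 kcal/mol of binding free energy. Burying 80 Å² supplies perhaps 1–2 kcal/mol at best, before we pay for immobilising two large molecules. Interfaces that hold proteins together in solution usually bury many hundreds of square ångströms. Ours amounts to a couple of side chains touching, and their positions are uncertain at 3 Å.

Now let's compare the two environments. The crystal contains densely packed protein in 1.6 M phosphate, a strong salting-out agent that favours weak contacts. Our centrifuge cell holds about 2.7 mg/ml protein, presumably in ordinary buffer. PDBePISA lists lattice contacts whether or not they survive that change. Seeing oligomers in solution tells us that an interface exists, but does not identify this one. It could be the edge of a larger interface or repeat within a cooperative assembly, but we have no evidence for either, so packing is much the likelier explanation.

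Could the comparison still show a difference? At 50 µM we are only about threefold above the onset of association, so a concentration mismatch could shift the distribution. That should be minor if we match buffer and loading, recalculating the extinction coefficient if we remove tryptophan or tyrosine. Normal circular dichroism would support folding, but would say nothing about whether we chose the right surface.

We should therefore expect essentially overlapping distributions, with the mutant retaining both dimers and larger species and a similar weight-average sedimentation coefficient. It is unlikely to collapse to dimers. To find the real interface, we would inspect the symmetry mates for larger, conserved patches, mutate those, and compare concentration series spanning roughly 5–100 µM, keeping this double mutant as a likely negative control.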